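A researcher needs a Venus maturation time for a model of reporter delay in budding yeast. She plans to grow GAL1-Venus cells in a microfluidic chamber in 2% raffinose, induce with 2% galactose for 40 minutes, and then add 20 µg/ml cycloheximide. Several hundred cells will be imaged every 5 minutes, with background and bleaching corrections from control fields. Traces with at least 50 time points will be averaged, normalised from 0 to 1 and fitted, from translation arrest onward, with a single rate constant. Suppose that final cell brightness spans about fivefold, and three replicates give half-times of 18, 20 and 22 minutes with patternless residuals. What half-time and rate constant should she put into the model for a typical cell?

I first wonder whether averaging distorts the kinetics. Brightness only scales each cell's curve, so a fivefold range leaves a shared rate unchanged. Bright cells carry more weight, but that matters only if they mature substantially differently. Chromophore formation is intramolecular and independent of Venus concentration, so I expect little bias. Patternless residuals also argue against widely separated rates, though they cannot exclude modest variation.

Then I consider the additions. Galactose keeps transcription running, so incomplete arrest would prolong the rise. However, 20 µg/ml cycloheximide ordinarily stops yeast translation within a few minutes, and appreciable leakage would produce an upward drift across traces lasting over four hours. It does not directly block chromophore formation.

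The chamber could slow maturation by restricting oxygen, but this would require substantial depletion, which is unlikely in a thin layer of cells under perfusion. Bleaching is already corrected, and the recordings span about twelve half-times, so the plateau is well defined.

I would use a half-time of 20 minutes, with roughly 2 minutes of replicate variation, and a rate constant of ln 2 divided by 20, or 0.035 per minute. If her model needs the mean maturation delay, that is about 29 minutes.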